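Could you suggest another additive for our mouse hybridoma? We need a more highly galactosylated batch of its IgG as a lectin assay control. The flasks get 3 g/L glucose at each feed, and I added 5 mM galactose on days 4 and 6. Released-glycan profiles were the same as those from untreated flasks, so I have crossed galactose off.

Retest galactose as part of the feed first, because boluses over full glucose can hide a useful effect. At every feed, replace 10, 21, 42 or 83% of the glucose mass with galactose. At 42%, that means 1.26 g/L galactose plus 1.74 g/L glucose. Keep glucose-only controls, and lower the fraction if glucose runs out.

This approach comes from CHO cells, labs report mixed results, and dose or timing could explain the benefit as well as the sugar ratio could. Check in your hybridoma by also giving matching galactose additions with full glucose.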